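Can removing more of a molecule make it work better? A regulatory RNA shortened from one end may lose activity, then regain it once a whole hairpin has gone. The intermediate lengths possibly carry a remnant that pairs wrongly with the functional core.

Proteins offer a counterpart. One that is released from a complex by phosphorylation can become trapped when half its target serines are replaced, yet seem healthy when all are, probably because it then binds loosely. In each case, an intermediate alteration creates a defect that the complete one lacks.

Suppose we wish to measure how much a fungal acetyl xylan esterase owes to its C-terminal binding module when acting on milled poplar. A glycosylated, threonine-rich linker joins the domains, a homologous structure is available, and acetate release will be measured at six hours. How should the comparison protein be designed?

Here too an intermediate alteration is possible. Deleting only the module leaves the linker, much as shallow trimming leaves an RNA remnant, and any resulting defect would exaggerate the module's contribution. A xylanase carrying such a linker can underperform its bare domain on biomass. Since reports are mixed, the esterase must be tested.

Build both truncations, with and without linker. Place the shorter one's end a few residues after the last catalytic helix, as a flush cut may sacrifice stability, and check melting temperatures. Find the molar doses at which these and the intact enzyme release equal acetate. If the linker raises the required dose, report both comparisons, leading with bare domain against intact enzyme as the net benefit of module and linker.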